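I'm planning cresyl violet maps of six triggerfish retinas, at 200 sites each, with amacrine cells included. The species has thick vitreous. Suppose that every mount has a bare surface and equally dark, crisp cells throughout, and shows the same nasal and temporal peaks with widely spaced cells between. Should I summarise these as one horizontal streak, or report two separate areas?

A dip in a count that relies on reagent access raises a question, because shielded material goes unprocessed. Bacterial DNA escapes removal from sputum RNA, for example, probably by staying inside unbroken cells.

The retinal version is vitreous stuck along the central meridian. It weakens staining, probably splitting a real streak and lowering its peak two- to threefold while peripheral counts stay normal. But that explanation needs pale, covered tissue in the gap.

Yours would be uncovered and as dark as everywhere else. Well-stained, widely spaced cells are what true low density looks like, and separate peaks that recur in clean, evenly stained retinas should be accepted. Report two areas, draw the contours as counted, and estimate acuity from the higher peak as usual.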